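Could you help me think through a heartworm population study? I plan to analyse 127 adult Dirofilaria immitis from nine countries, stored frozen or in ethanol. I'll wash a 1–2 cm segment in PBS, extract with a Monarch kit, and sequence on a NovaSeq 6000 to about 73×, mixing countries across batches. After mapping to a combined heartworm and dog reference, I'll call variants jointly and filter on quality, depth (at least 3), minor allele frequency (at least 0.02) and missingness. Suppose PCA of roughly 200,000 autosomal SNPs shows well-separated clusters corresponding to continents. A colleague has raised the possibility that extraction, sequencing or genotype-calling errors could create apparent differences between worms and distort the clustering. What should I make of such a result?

The detail that catches my eye is the minimum depth of three reads, because a heterozygote covered only three times will show just one allele about a quarter of the time. If worms from one continent were consistently covered that thinly, they could look artificially homozygous and shift on a PCA. But three is only the floor. At about 73×, the great majority of genotypes will rest on dozens of reads, where missing an allele by chance is negligible, and the quality and missingness filters remove much of the poorly supported remainder.

Your colleague's broader concern needs errors that are both numerous and shared by worms from the same continent. Random errors add a little scatter to individual points and do not assemble them into geographic groups. Your frequency filter also requires about six copies of an allele among 254 chromosomes, which removes isolated mistakes. Systematic errors can form clusters, but those would follow processing batches, and you are mixing countries across batches, using one extraction method and one platform, and calling everything jointly. Storage might vary with country, but freezing and ethanol mainly affect DNA yield and fragment length, and neither should produce consistent false alleles at thousands of well-covered sites. Washing and mapping against the combined reference deal with dog DNA.

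I would therefore read well-separated continental clusters from roughly 200,000 autosomal SNPs as real geographic population structure. Worms within a continent share more ancestry with one another than with worms elsewhere, consistent with restricted gene flow between continents. Report the variance explained by each axis, and use FST to express the size of the differences. Dates and routes of spread would be questions for demographic modelling, but you can state the continental differentiation among your sampled populations with confidence.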